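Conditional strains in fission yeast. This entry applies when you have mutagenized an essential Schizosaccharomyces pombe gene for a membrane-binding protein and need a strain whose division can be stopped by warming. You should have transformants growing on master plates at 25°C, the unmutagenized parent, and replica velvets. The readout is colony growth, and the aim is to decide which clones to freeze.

Most people would copy the masters to 36°C and go hotter if everything grew. However, heat also triggers responses that can mask a defect. Some budding yeast boi1 mutants fail at 35°C but grow at 37°C, possibly because extra PI(4,5)P2 supports their weakened lipid binding. Whether your gene behaves similarly is unknown, so extra plates are cheap insurance.

1. Replicate at 25°C, 32°C, 34°C and 36°C, because a narrow zone of failure can lie below the hottest plate.
2. Measure each shelf's temperature, because two degrees can change the answer.
3. Once the parent has grown, keep every clone that grows at 25°C and fails at any warmer setting. Recovery on a hotter plate does not disqualify it.
4. Spot serial dilutions beside the parent across the range, and adopt the temperature that separates them best.
5. Confirm rescue by the wild-type gene to exclude unrelated mutations.
6. Repeat the profile after any construct change, because expression may matter. The boi1 alleles were recoverable on a centromeric plasmid but not by integration.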